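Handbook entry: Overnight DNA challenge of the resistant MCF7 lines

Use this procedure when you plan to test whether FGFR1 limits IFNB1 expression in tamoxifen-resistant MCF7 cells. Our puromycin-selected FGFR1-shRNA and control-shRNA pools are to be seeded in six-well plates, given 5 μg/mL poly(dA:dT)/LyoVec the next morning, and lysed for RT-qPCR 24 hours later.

1. Give each pool both mock and stimulated wells. This treatment fully restores silenced FGFR1 mRNA in these cells without altering it in controls, so you need all four groups to see the change.
2. Amplify FGFR1 from the same cDNA as IFNB1, because a resting test cannot tell you how much is present at harvest.
3. Compare knockdown with control within each treatment. A smaller gap after stimulation means that the transcript has rebounded.
4. If it has, log any absent IFNB1 difference as inconclusive, since depletion did not last through the assay.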